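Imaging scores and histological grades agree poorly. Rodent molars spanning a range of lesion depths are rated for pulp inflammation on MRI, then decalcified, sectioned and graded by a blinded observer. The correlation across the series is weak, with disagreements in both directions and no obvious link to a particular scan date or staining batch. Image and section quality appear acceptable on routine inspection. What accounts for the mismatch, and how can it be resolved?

If the MRI rating treats brighter T2 signal as worse inflammation, that is the likeliest cause. In young rat molars, sound horns are normally bright and get overcalled, while severely inflamed pulp at an exposure turns dark and gets undercalled. Between these stages, the bright area widens with little change in peak.

1. Check the scale first. Overcalls in shallow lesions and undercalls in exposed teeth point to this cause. Rerate blind against age-matched sound teeth as horn brightness only, wider spread or a focal dark zone, and score infiltrate and necrosis separately on sections. These categories need checking against your histology, especially in other rodents, and the first cannot separate health from early pulpitis.

2. The methods may be sampling different tissue. Pulpitis is often focal, and an MRI slice averages hundreds of micrometers while a section samples about five. Take about ten discordant teeth and a few concordant ones, align sections to MRI using cusps and root canals, and regrade matched regions blind at 50 to 100 micrometer intervals. If agreement improves, adopt that sampling, ideally guided by micro-CT before decalcification.

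3. One score may be unreliable. Have two readers repeat both ratings on 20 to 30 teeth. A weighted kappa below about 0.6 calls for reference images and fewer categories, or measured T2 in place of visual ratings.

Confirm tooth identities and that tissue was collected within a day or so of scanning. If matched, repeatable scores still disagree, MRI probably cannot grade inflammation at that resolution. Keep histology as the primary endpoint and test MRI for a coarser distinction, such as severe inflammation versus the rest.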